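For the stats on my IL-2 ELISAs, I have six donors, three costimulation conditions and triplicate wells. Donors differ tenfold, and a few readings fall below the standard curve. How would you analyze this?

I'd analyze log concentrations with donor as a blocking factor, so n is six and the tenfold baseline differences drop out.

1. Interpolate from a four-parameter logistic curve, correct for dilution, and average the triplicates to give 18 values.
2. Rerun low samples less diluted if possible. Otherwise, substitute half the lower quantification limit before averaging, and check that your conclusions hold using the limit itself.
3. Log-transform, then run repeated-measures ANOVA with the Geisser-Greenhouse correction. Follow with Tukey's test for all pairs, or Dunnett's against one control.
4. Report fold changes with 95% confidence intervals, and plot connected donor points on a log axis.

If low readings cluster in one condition or change the conclusion, use a censored (Tobit) mixed model. Friedman's test is a simpler, less powerful fallback.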